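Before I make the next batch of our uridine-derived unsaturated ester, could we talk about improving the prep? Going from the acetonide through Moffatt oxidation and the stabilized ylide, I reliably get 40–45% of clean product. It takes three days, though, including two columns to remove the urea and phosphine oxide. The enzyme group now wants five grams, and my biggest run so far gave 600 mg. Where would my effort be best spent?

Put your effort into eliminating the columns. At your present yield, five grams needs only about 10–12 g of inexpensive acetonide, so purification is the real bottleneck.

I'd first replace DCC with EDC hydrochloride, whose urea washes out with water, leaving your proven chemistry largely intact. Try 3 equivalents with 1 of pyridine and 0.5 of trifluoroacetic acid in dry DMSO. Once the alcohol is gone, add 1.2–1.5 equivalents of ylide to the same pot and stir overnight. Avoid an aqueous workup of the aldehyde, which hydrates and is easily lost. Extract the ester into ethyl acetate, back-extract the washes, and bleach the dimethyl sulfide waste separately.

For the phosphine oxide, try precipitation with about 2 equivalents of zinc chloride in ethanol, followed by one short column. Test a small portion and check the solid for trapped product. Seeding with your clean material is also worth trying if it is crystalline.

If EDC is sluggish, use 2–3 equivalents of IBX in acetonitrile at 80 °C, then cool, filter and add the ylide. Keep those batches small because IBX is energetic. If phosphine oxide remains troublesome, Horner-Wadsworth-Emmons olefination gives a water-soluble byproduct, though the base risks elimination or epimerization.

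Pilot the changes on 1 g, then run two 5–6 g batches. Ask the enzyme group whether one gram would get them started, and if you use zinc, include an EDTA wash to protect their assay.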